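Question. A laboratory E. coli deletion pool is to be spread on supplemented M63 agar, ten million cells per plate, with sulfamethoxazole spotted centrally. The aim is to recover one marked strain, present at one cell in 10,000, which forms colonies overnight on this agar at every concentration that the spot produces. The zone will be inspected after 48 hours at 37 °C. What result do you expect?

Model answer. A single early inspection invites the concern that slow growers will be counted as absent. That error requires the wanted cells to lag behind the deadline. It occurs in sulfonamide screens for resistant deletions, which can remain partly inhibited and need about a week, although two days suffices with other drugs.

Here the wanted strain grows overnight anywhere in the zone, so the necessary delay is missing. Each plate receives about a thousand of its cells, and those inside the zone should give obvious colonies. Score at 48 hours as planned, pick colonies and identify the strain by its marker.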